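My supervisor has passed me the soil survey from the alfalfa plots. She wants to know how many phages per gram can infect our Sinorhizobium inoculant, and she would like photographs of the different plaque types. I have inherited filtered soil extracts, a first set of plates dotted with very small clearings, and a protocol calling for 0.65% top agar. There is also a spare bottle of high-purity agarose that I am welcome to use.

Each clearing forms as successive rounds of phage move outward through the lawn, so these plates reflect the gel as well as the soil. At 0.65%, I could be undercounting severalfold and squeezing different plaque types into similar dots. The agarose is tempting, but at matching low percentages it can give fewer plaques than agar, half as wide or smaller.

I will start with 3 g of ordinary agar per liter of broth over a 1.5% base. That choice rests on limited coliphage evidence, so I need to bracket it with 0.2% and 0.5%. I will run shared dilutions in duplicate, three separate times, without varying host density, overlay volume or incubation. Soil may contain jumbo phages with genomes above 200 kb, so I will also include 0.15% agarose, which can suit them.

Titer is plaques divided by (milliliters plated × dilution). I will find where log titer stops climbing as the gel softens, and adopt the softest overlay there that sets reliably with separate plaques. Every plot then gets that recipe. Multiplying by extract volume per gram of soil gives recoverable PFU per gram.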